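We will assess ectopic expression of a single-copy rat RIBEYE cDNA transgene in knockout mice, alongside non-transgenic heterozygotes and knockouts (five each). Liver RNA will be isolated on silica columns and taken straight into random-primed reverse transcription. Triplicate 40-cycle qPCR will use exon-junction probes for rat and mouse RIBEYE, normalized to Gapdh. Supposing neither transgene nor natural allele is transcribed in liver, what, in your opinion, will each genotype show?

The transgenic mice will probably give a positive rat RIBEYE signal even though nothing is transcribed. Heterozygotes and plain knockouts should be negative for rat RIBEYE, all three groups should be negative for mouse RIBEYE, and Gapdh should amplify normally throughout.

The cause is genomic DNA. Silica columns carry some over, and this protocol has no DNase step. Exon-junction probes normally protect against that because an intron interrupts their target in the genome. This holds for the natural mouse allele, but a cDNA transgene already has its exons joined, so its DNA is the same template as its reverse-transcribed message.

A single copy is enough. A diploid mouse cell contains about 6 pg of DNA, so just 0.1–1 ng of carryover per reaction supplies roughly 15–150 copies, giving a Ct somewhere in the low to middle thirties. Triplicates may agree well, and the non-transgenic controls cannot expose the artefact because they lack the template. Normalizing to Gapdh will not remove it. The pattern would look like weak, transgene-specific ectopic expression.

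Treat the RNA with DNase and run a no-reverse-transcriptase control for every transgenic sample, with retinal RNA as a positive control. Similar Ct values with and without reverse transcriptase indicate DNA. Claim liver expression only if the signal survives DNase and depends on reverse transcription.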